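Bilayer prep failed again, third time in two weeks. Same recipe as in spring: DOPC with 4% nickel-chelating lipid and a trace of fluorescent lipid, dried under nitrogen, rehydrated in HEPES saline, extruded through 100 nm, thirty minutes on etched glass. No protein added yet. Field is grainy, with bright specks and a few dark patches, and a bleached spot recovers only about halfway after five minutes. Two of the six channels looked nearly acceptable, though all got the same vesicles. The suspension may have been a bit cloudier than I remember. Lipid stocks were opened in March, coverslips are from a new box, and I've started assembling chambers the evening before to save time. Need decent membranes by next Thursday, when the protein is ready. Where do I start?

Start with the glass, and go back to assembling chambers on the day. Etched glass loses its hydrophilicity within hours, and differences between channels given the same vesicles point to the surface. Graininess and half recovery suggest that many vesicles are sticking without rupturing. Etch, rinse thoroughly, assemble and add vesicles within an hour.

The vesicles are my second suspect, since cloudiness suggests large or aggregated ones, and stocks opened in March may have degraded. Order fresh lipids today as insurance. Meanwhile, follow the nitrogen with at least an hour under vacuum, then extrude 21 times through a new membrane. At 1 mg/mL, the suspension should be only faintly opalescent. Third comes the new box of coverslips, which may need harder cleaning. Sonicate them in warm 2% Hellmanex for 30 minutes and rinse well before etching.

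You can separate these in one afternoon. Compare an overnight chamber with a fresh one, running your current vesicles and a new batch in each, and include old coverslips if any remain. If only the fresh chamber works, it was storage, and if only the new vesicles work, it was the prep. If only the old glass works, blame the box. Look for an even field and about 90% recovery of a 10 micron spot within a minute or two.

If everything fails, use the new lipids and make smaller vesicles, which rupture more readily. Sonicate until clear, spin at about 20,000 g for 20 minutes, and apply the supernatant at roughly 0.5 mg/mL at 37 °C. Adding 2 mM magnesium chloride also helps, but wash it out without EDTA, which strips the nickel.

Check that a water drop spreads flat on a spare coverslip before assembling, and never let air through a channel, as bubbles leave dark patches. Aim for a successful rehearsal by Tuesday, then make Thursday's bilayers that morning.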